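Picking a single viral plaque captures whatever stray mutations its founder carried. A mutant and its repaired control can therefore differ at many unintended sites, and every repeat of the experiment reproduces their effects.

Repetition is equally powerless with the wheat line 1AL6, used to map DNA markers by their absence. It retains some markers from its supposedly deleted segment, perhaps relocated, and so misplaces them every time. In each case the error lives in the stock.

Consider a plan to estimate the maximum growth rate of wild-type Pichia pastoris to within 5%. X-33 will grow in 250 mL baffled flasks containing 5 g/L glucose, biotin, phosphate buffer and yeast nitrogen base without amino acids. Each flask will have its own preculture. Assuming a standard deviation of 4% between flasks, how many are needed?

All the replicates descend from one stock whose normality is assumed. Averaging removes what differs between cultures and preserves whatever they inherit together.

Here "wild type" is the trusted description, as "repaired" and "deleted" were above. X-33 actually makes a defective His4 (C557G) and grows slowly without histidine. Five flasks would give a 95% confidence interval of about ±5%, but around a value likely to be too low.

Settle strain and medium before counting flasks. No rebuilding is required, because the unmutagenized ancestor Y-11430 (CBS7435) is available, free of the more than 70 other mutations that X-33 inherited from GS115. Use it for the wild-type value. If X-33's own maximum is wanted, supply 40 mg/L histidine in preculture and main culture, and check in an hourly sampled pilot that doubling the dose leaves the rate unchanged. Then run five flasks per strain, or more if the pilot's scatter exceeds 4%.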